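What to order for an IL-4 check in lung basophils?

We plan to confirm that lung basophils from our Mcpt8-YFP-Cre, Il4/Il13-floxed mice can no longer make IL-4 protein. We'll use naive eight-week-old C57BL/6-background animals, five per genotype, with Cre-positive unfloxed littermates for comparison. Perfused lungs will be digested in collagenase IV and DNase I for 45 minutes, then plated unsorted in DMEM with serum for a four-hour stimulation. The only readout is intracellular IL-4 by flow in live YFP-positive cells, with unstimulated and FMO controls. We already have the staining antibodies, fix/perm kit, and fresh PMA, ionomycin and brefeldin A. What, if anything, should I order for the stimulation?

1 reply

The tempting purchase is IL-3, since basophils survive poorly in prolonged culture without it and it boosts their IL-4 output. But yours only need to last four hours, in serum and among other lung cells, and PMA plus ionomycin is a strong IL-4 stimulus even for basophils from naive mice. It also bypasses surface receptors, so any clipping during the digest shouldn't matter, and anti-IgE would add little. Ionomycin does need extracellular calcium, which standard DMEM supplies generously at about 1.8 mM.

Next is whether the IL-4 will still be inside the cells when you fix them. Basophils can release some preformed cytokine on activation, and brefeldin won't stop degranulation. However, most of the IL-4 produced over four hours is newly synthesised and leaves through the ER and Golgi, which is the route brefeldin blocks. With it present during the stimulation, signal should accumulate, and the incubation is short enough that toxicity should be modest. You don't need monensin as well.

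Your gate also has to survive. Activation can shift surface markers, but YFP is a long-lived cytosolic protein, so it won't leave with the granules or disappear if Mcpt8 transcription dips for a few hours. Both groups carry the reporter-Cre allele, making them comparable. Fixation can dim YFP, particularly with alcohol or transcription-factor buffers, but this reporter is bright and should remain usable with an ordinary formaldehyde and saponin cytokine kit.

Finally, basophils are scarce in naive lung, and other cells in the well can make IL-4. A lung should still yield hundreds of basophil events or more, enough for a present-versus-absent comparison with five mice per group. Brefeldin limits secretion by the neighbours too, and your unfloxed littermates will show whether the stimulation worked, so a failed assay won't pass for a successful deletion.

I'd order nothing. Run it as planned with your PMA, ionomycin and brefeldin A, and I'm quite confident you'll get an interpretable answer.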